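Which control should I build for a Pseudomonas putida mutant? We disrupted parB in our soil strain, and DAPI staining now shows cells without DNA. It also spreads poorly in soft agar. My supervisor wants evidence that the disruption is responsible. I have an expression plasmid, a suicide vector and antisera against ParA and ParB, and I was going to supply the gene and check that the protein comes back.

Best answer: Use the suicide vector to repair the original locus. In P. aeruginosa, parB plasmids can overshoot without induction, and even a single-crossover integrant with normal-looking ParA and ParB can keep missegregating and moving poorly. Sensitivity to protein balance is the likely, unproven reason. That evidence covers one allele in one background, so keep your integrant to see whether P. putida behaves similarly.

Clone the intact region with homologous flanks alongside sacB, integrate it, and select the second crossover on sucrose. Use PCR and sequencing to confirm loss of the vector, duplication and disruption.

Grow the parent, mutant, integrant and repaired strain in one medium to the same phase. About 1,000 cells will reveal a defect of a few percent, but claiming full rescue takes at least 5,000. Zero anucleate cells among N gives a 95% upper limit near 3/N. Score swimming and any swarming separately, blot both proteins, and immunostain ParB foci.

Recovery maps the defect to the replaced region, although effects on ParA or neighboring genes remain possible.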